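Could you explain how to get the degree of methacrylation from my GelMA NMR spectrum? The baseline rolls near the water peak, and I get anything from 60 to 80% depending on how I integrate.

Use the loss of the lysine methylene signal near 3.0 ppm, which avoids the vinyl peaks at 5.3 to 5.7 ppm beside water. You need a spectrum of unmodified gelatin, ideally from the same lot.

Normalize both spectra to the aromatic signal at about 7.1 to 7.5 ppm. The percentage methacrylation is then 100 × (1 − GelMA lysine integral / gelatin lysine integral).

Phase manually, correct the baseline locally around those two regions, and use identical integration limits for both samples. Reprocessing should then agree within about five percentage points.

If it doesn't, freeze-dry from D2O and rerun at 10 to 20 mg/mL in fresh D2O at 40 °C, with a relaxation delay of at least five seconds. A TNBS assay against the parent gelatin gives an independent check.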